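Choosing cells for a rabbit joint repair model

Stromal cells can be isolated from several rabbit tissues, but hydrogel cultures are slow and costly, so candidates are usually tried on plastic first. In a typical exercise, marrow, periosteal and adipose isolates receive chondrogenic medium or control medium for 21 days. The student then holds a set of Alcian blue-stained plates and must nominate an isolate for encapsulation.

Establish where the blue lies before judging its strength. Compare brightfield and phase contrast views at 20×, and credit only stain that spreads between and beyond the cells. Blue cell bodies separated by clear gaps earn nothing, however dark. Isolates that form little cartilage in 3D can stain as deeply as good ones by holding the colour inside their cells, and neither stained area nor extracted dye reveals the difference. Nominate isolates whose extracellular staining consistently exceeds that of their controls. Support for this screen is qualitative, so verify the choice in hydrogels.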